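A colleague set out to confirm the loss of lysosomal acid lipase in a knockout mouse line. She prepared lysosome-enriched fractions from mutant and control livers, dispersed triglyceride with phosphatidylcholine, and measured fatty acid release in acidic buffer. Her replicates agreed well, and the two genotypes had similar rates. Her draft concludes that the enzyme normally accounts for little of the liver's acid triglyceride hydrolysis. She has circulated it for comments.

Most people would start with phosphatidylcholine (PC), as she did, and expect the knockout rate to collapse. However, lysosomal acid lipase (LAL) performs poorly without negatively charged phospholipids. Liver has other acid lipases with no such requirement, and knockout fractions can match controls on PC alone. Her conclusion does not follow, and further replication would not rescue it.

The essential revision is to change the emulsifier. She should proceed as follows.

1. Make two substrates, each with 300 µM triolein. For LAL, use 45 µM PC/phosphatidylinositol in a 3:1 molar ratio, with 17 µM bis(monoacylglycero)phosphate as an optional addition. For the other lipases, use 45 µM PC.
2. Disperse each dried mixture by sonication in 100 mM sodium acetate (pH 4.5), followed by 5% fatty-acid-free albumin.
3. Verify that both genotypes yielded enriched lysosomes, because stored fat interferes with fractionation. Equalise detergent, as Triton X-100 is inhibitory.
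4. Test every preparation on both substrates with vehicle, 20 µM Lalistat 2 or 20 µM orlistat. Incubate one volume of sample, holding 50 µg protein, with one volume of substrate at 37 °C for an hour.
5. Take the fall caused by Lalistat as LAL activity, and present what survives separately in absolute units.
6. Check that the charged substrate enlarges the genotype difference, that Lalistat leaves whole-body knockouts nearly unchanged, and that orlistat suppresses most hydrolysis throughout.
7. Plan the final groups at approximately 16(SD/Δ)² + 1 animals each for 80% power, taking the difference Δ from the chosen substrate.

Even her matching totals may conceal different enzymes. LAL can still supply much of the control rate, with compensation or different fraction contents making up the knockout total.

The activation of LAL by negative charge is well established, but near-identical totals have much thinner support. She should repeat this pilot whenever the model, diet, tissue or buffer changes.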